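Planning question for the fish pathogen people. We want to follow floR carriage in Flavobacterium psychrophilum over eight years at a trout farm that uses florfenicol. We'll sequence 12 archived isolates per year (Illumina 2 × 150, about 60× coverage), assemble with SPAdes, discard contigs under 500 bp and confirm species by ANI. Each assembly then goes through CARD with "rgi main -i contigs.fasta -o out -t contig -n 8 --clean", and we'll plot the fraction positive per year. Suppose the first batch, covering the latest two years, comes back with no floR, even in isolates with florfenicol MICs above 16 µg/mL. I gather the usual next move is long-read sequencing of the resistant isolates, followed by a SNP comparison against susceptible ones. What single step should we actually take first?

An MIC above 16 µg/mL with no floR call could mean another mechanism, but first I need to know whether my pipeline could lose a gene that is there.

At 60× coverage, missing it in every resistant isolate is unlikely. The 500 bp filter removes real sequence along with junk, and repeats around mobile genes do break assemblies, but floR is about 1.2 kb and should usually survive on its own contig. Long reads would mainly tell me where it sits. Reviving archived cultures without drug could allow plasmid loss, though hardly in all of them. ANI takes care of misidentified species, and an MIC that high is hard to blame on a single dilution's error.

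Then there is RGI, which decides what I see as well as doing the search. As written, the command reports only Perfect and Strict hits, and silently omits anything below the model's curated bit score cutoff. The familiar floR references come from Proteobacteria, whereas Flavobacterium belongs to the distant Bacteroidota. A divergent but functional FloR could be fully assembled and still fall below that cutoff. This explanation survives, because it would affect every carrier of that variant alike. Long-read assemblies put through the same command would have the same blind spot, and a core SNP comparison could miss an acquired gene while flagging its clonal background.

Florfenicol also selects for things other than floR, including increased native efflux and ribosomal changes, so the negative may be real. I can't say that a divergent gene is present, but I am confident it should be excluded before buying more sequence, since doing so costs only a little computing.

Relaxing the cutoff will bring up many irrelevant transporters, so I would take seriously only a nearly full-length floR-like hit that tracks with high MICs. My first step is to rerun RGI on the existing resistant and susceptible assemblies with --include_loose added.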